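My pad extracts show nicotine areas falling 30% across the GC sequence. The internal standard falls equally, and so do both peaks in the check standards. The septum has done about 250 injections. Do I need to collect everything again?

Probably not. Nicotine and the internal standard fall together, in standards as well as extracts, so the loss is in the GC and the ratio should have corrected for it. Plot the check standard area ratios against injection order. If they stay within your method's limits, and your smallest peaks are still comfortably quantifiable, the results should stand, unless your method also sets a limit on internal standard area.

A leaking septum is the likeliest cause after 250 injections. Check it with an electronic leak detector and look for drifting retention times, then cool the inlet and replace it. Change the liner and O-ring too, since septum crumbs and pad residue collect there, and run five or six injections of a mid-level standard.

If areas remain low, clean or replace the syringe, as a partial blockage or worn plunger reduces both peaks equally. After that, check the split flow and detector gases.

Should any checks have failed, recalibrate and reinject the extracts run since the last passing one, using fresh aliquots if possible. Keep them tightly capped, dark and refrigerated meanwhile. You would only need to collect again if those extracts had run out or exceeded their storage time. Changing the septum about every 100 injections should prevent a repeat.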